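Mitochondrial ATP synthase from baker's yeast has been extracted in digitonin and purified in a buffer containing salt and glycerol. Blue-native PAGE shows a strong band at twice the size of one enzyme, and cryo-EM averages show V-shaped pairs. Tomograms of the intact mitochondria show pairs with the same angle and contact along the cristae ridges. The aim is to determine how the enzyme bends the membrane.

Any pair in a purified sample either survived extraction or formed afterward. A native gel reports size and cannot distinguish these histories, so the reasoning must begin with what existed before detergent was added.

Pairs form afterward when solubilized proteins meet through exposed sticky surfaces. The SAM complex does this, producing inverted dimers. Carrying 200 mM arginine from extraction through affinity elution favors its monomers, and size exclusion can then run without arginine. Such additives are sought by monitoring thermal unfolding and aggregation, then tested early in purification by blue-native PAGE.

In this case, the tomograms show the same pair in membranes that never encountered detergent. It follows that the dimer is native. Its angle also underlies the curvature being investigated, so suppressing it would remove the object of interest.

Continue with the present purification, pool the dimer fractions and prepare grids. Use a particle box large enough for both enzymes, refine the pair and its membrane interface, and fit the result into the tomograms to relate it to membrane shape.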